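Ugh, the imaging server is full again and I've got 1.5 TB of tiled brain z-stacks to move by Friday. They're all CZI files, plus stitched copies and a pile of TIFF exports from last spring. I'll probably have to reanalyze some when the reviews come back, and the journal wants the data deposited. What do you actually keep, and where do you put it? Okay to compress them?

Keep the raw CZIs, and compress only losslessly.

1. Copy them to institutional archive storage and a second location, along with scripts, ROIs, stitching settings and a sample key. Start today, since 1.5 TB can take overnight or longer.
2. Verify checksums and open a few copies before deleting anything.
3. Keep stitched files that underlie your measurements until the paper is accepted. Delete TIFF exports unless they're hand-edited or their originals are missing.
4. Deposit the paper's data in the BioImage Archive, which is free and lets you delay release. Don't count on finishing that by Friday.

ZEN's lossless zstd compression is fine, but check that your analysis software reads a test file. Avoid JPEG and lossy JPEG XR, which alter intensities. If time is tight, move everything now and prune later.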